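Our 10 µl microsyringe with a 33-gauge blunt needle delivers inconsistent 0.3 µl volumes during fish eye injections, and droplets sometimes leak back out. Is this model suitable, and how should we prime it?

A 10 µl syringe is too large for reliable manual delivery of 0.3 µl, which is only 3% of its stroke. I would use a 2.5 µl or 5 µl syringe with a removable 33-gauge needle, or drive yours with a microinjection pump. For small eyes, a pulled glass capillary on a Nanoject or pressure injector is better.

Trapped air also causes inconsistent volumes, so prime as follows.

1. Flush with sterile water, then check that the needle is clear and its seal is tight.

2. Remove the plunger and backfill the barrel with bubble-free, room-temperature solution, since drawing through such a fine needle readily introduces air.

3. Replace the plunger and expel with the needle pointing upwards until liquid flows without bubbles.

4. Just before each injection, expel a tiny droplet and wipe it off.

Leakage usually comes from injecting too quickly or through an oversized incision. Make the opening just large enough for the needle, inject over 5 to 10 seconds, and wait about 10 to 20 seconds before withdrawing slowly. If it persists, try 0.2 µl at a higher concentration.

To distinguish the problems, dispense ten shots of dye into mineral oil. Each should be about 0.83 mm across. If they are uniform, the variation arises at the eye, where adding fluorescein will reveal reflux.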